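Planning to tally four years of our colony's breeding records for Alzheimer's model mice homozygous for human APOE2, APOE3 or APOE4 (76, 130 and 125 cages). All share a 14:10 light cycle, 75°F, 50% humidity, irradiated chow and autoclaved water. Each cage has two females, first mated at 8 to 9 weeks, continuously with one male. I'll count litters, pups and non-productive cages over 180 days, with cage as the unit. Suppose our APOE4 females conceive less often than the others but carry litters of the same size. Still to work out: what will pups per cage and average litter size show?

Pups per cage equals the number of litters multiplied by their average size, so a misleading result would most likely arise where births become records. With two females per cage, litters born close together can be logged as one. This would happen more in the more fertile lines, inflating their apparent litter size. However, it requires births within a day or two of each other, and pup ages and the dams' appearance usually reveal two litters. Any bias is probably small, and total pups are unaffected.

Matched housing also cannot reveal whether the difference is peculiar to this colony. Yet shared conditions and mating schemes make husbandry an unlikely source of a false difference between these lines. Local conditions or drift could limit extension to other colonies, but would not alter the tally here, where lower conception is given.

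APOE4 cages should therefore produce fewer litters and fewer pups over 180 days, probably with more non-productive cages, while average litter size stays about the same across genotypes. For illustration, 25% fewer litters would give about 25% fewer pups. Non-productive cages should count as zeros in pups per cage but be excluded from average litter size, where including them would create a false APOE4 deficit.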